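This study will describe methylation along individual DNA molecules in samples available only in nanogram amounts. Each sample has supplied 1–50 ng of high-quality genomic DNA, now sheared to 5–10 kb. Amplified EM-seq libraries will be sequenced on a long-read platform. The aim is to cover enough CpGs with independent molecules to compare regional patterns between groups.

Coverage depends on strands reaching PCR unbroken. Standard denaturation (20% formamide, 85 °C) yields less long library, probably through heat damage that further cycling cannot undo. We will therefore combine 6.6 µL of protected, purified DNA with 13.4 µL formamide (about 67%), hold it at 80 °C for 10 minutes and chill it immediately. Because APOBEC tolerates the carryover, the 100 µL deamination will follow without cleanup. The complexity benefit is less certain than the yield benefit, so we will report duplicates and CpG coverage at equal depth, alongside conversion of an unmethylated control.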